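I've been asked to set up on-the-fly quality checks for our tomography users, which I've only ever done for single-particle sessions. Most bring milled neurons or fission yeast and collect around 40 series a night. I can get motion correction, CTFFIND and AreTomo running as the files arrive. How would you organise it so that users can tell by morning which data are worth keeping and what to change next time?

I'd produce one morning web page per session, with a row per series, grouped by lamella and labelled keep, inspect or likely reject. Give each row a reason, a central slab, a side view and a tilt movie. Never delete automatically, since only users can judge whether their target is present.

Trigger processing once the mdoc and all its frames have arrived. Run motion correction and CTFFIND, exclude dark tilts, then reconstruct in AreTomo at 10 to 15 Å per pixel. One or two modern GPUs should keep up with 40 series.

The main change from single-particle work is that each image has very little dose. Search about 1 to 10 µm defocus, fit roughly 30 to 8 Å and judge only the five or so tilts nearest the lamella's flat orientation. Poor high-tilt fits are normal.

I'd start with these flags, each paired with advice:

- Thickness above about 250 nm calls for thinner milling, ideally below 200 nm for averaging.
- Low-tilt fits worse than 10 to 12 Å should prompt a check of thickness and focus. If focus is right, suggest thinner milling or thinner areas. In untilted lamella images, raising the dose within about 1 to 9 e/Å² improves CTFFIND's score but barely changes the fitted resolution. That tends to follow local thickness, possibly because the defocus spread through a thick slab blurs the outer rings.
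- Losing over a quarter of the tilts suggests obstruction or tracking failure. For one-sided losses, check pretilt sign and lamella position.
- Large frame motion suggests charging or an unstable lamella, so review coating and look for cracks.
- Jumping alignments or a tilt axis several degrees from the session median warrant realignment before rejection. IMOD patch tracking is a useful fallback.
- Flashing Bragg contrast inside cells indicates crystalline ice and needs checking by eye. Yeast clumps are prone to it, so suggest thinner cell layers.

Offer separate morphology and averaging profiles, because a thick neuron tomogram may still answer its question. Plot fitted resolution against thickness so users can judge how much thinner milling might help. Plot the metrics against time too, since trouble on one lamella points to preparation, while a decline across all of them suggests the microscope or slit drift.

For the first few sessions, have users grade their series independently, then tune your thresholds to match.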